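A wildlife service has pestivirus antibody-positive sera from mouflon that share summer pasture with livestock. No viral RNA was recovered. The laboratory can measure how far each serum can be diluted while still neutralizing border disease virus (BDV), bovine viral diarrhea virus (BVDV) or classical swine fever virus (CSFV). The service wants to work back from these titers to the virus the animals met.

Most people would test one strain per species and pick the winner. But titers reflect epitopes shared with individual strains, so one strain gives only a lower bound on its species' best titer. Antibodies to CSFV-related ovine pestivirus can rank CSFV genotype 2 first, BDV second and genotype 1 third. Omit genotype 2, and BDV wins falsely. Therefore, test both genotypes immediately, ideally alongside the ovine virus. Score each species by its maximum, and require leader ÷ runner-up ≥ 4. Refer CSFV leads for official exclusion. This rests on sparse domestic sheep evidence, so seek confirming sequence.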